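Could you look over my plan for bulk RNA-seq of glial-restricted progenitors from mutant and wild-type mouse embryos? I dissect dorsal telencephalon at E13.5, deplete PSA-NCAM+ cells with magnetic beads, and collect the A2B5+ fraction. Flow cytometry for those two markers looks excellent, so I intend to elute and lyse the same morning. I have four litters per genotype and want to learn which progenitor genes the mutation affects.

Before lysing anything, stain some eluted cells for βIII-tubulin. In embryonic rat dorsal telencephalon, roughly four-fifths of this fraction are postmitotic neurons. They share the progenitors' surface phenotype, so they pass your flow check and would pass another column. The rat evidence is limited and may not transfer to mouse, so count both genotypes. Unequal neuron content could masquerade as differential expression.

If neurons are absent, lyse fresh. Otherwise, use their poorer survival and weaker attachment to remove them:

1. Seed onto fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements and 10 ng/mL bFGF.
2. Grow at 37°C for about seven days, passaging twice and discarding floating cells.
3. Stain a sister well, aiming for no βIII-tubulin+ cells among 300. Consider another passage if any remain.
4. Confirm that parallel cultures can generate oligodendrocytes and astrocytes but no neurons.
5. Rinse and lyse, matching days and passages between genotypes.

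Serum induces astrocytes, and replacing bFGF with PDGF-AA preserves neurons while losing progenitors, so avoid both. Report the samples as culture-expanded, since expression may shift during that week.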